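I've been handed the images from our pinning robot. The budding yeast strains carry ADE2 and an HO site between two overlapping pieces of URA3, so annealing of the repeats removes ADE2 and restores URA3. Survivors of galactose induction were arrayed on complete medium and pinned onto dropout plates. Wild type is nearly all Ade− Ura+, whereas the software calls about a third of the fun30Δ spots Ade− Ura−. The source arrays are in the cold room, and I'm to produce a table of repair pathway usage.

Ordinarily I would label Ura+ spots as annealing and double negatives as end joining, but the camera only measures growth. A correctly rebuilt URA3 might give no spot if the clone lags or the gene is silenced, and that could account for the whole class. Repinning could just repeat the error.

I'll leave those spots unassigned and sequence the junction in 20 per strain from the source arrays, with parental and Ura+ controls. Intact URA3 without the intervening DNA means annealing. An end-joining call needs its own junction, and failed PCRs stay unresolved. If f is the fraction with the annealed product, annealing among survivors is (Ade− Ura+ + f × Ade− Ura−) / total, corrected for uninduced background. I'll give a binomial interval for f.

To look for delay, I'll follow the product by qPCR, scaled to each strain's 24-hour value, beside a cutting time course. Survival, timing and junction type get separate columns.

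Evidence for this scoring error is thin and comes from a different reporter, so if my sequences match the spots, the robot's calls stand.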